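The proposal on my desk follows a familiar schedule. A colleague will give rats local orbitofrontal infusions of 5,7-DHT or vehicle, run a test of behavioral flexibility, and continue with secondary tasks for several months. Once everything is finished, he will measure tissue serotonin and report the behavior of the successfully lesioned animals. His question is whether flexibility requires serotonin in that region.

His assay comes too late to identify successful lesions. In male Lister Hooded rats given 2 μg at each of two sites per hemisphere after 20 mg/kg desipramine, only about a fifth of orbitofrontal serotonin remains at three weeks. Beyond three months, values can be indistinguishable from sham, including in behaviorally impaired animals. Fiber regrowth is likely but not demonstrated, and weaker initial lesions could play a part. With females, another strain or another dose, he should treat this as a pattern to check for.

I would ask for these changes.

1. Begin the flexibility test about three weeks after surgery if possible. This is precautionary, as it is unsettled whether later testing weakens behavioral effects.
2. Most importantly, add at least five lesioned rats and five shams per target region to the same surgery batch, or more if the assay is noisy. Match infusions, anesthesia, analgesia, feeding and training so that they represent the tested animals. This is a practical check of the procedure, though it is not proven superior to other designs and cannot confirm individual lesions.
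3. Choose those rats randomly and take their tissue as the test opens. If depletion must persist through a lengthy test, provide for another collection at its close. Assay the rest after all tasks.
4. Always compare with the same region in shams collected at that time. Adjacent cortex is unsuitable, because medial prefrontal serotonin can increase after orbitofrontal lesions.
5. Calculate 100 × (1 − lesion mean / sham mean) and compare times using confidence intervals. A nonsignificant late difference from sham does not demonstrate recovery.

Weak early depletion calls for correcting the procedure before interpreting behavior. Persistently strong depletion makes terminal assays sufficient for that protocol and duration. Strong depletion that becomes clearly smaller shows recovery, although attributing it to regrowth requires fiber staining. In that event, he should keep the extra cohort in his design and retain rats with normal terminal values.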